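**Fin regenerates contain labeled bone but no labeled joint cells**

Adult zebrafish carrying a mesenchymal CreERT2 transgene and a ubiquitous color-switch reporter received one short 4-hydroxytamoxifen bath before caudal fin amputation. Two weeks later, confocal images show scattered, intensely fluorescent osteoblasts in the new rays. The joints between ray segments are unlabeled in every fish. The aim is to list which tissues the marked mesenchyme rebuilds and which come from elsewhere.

**Possible cause:** A short pulse may switch the reporter in only a few driver-expressing cells, so a real descendant population can go unseen. Intense osteoblast fluorescence shows that switched cells are visible, but says nothing about how many switched. Mouse reporters can differ more than tenfold in this respect, even at one locus. That evidence is narrow, so test your fish lines directly.

**Remedy:**

1. Breed siblings carrying the driver with either your reporter or a second one. Check that both reporters can be expressed in joint cells.
2. Treat the siblings in the same bath, keeping untreated controls to detect leak.
3. Dissociate fins and measure switched cells divided by live cells by flow cytometry. Compare reporters within each of several clutches.
4. Search joints in confocal stacks from the line that labels more cells, even if it is dimmer.
5. Confirm any new fate with independent markers, and check where the driver was expressed at treatment.

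**If joints stay unlabeled:** Report that no contribution was detected. This alone does not establish another source.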